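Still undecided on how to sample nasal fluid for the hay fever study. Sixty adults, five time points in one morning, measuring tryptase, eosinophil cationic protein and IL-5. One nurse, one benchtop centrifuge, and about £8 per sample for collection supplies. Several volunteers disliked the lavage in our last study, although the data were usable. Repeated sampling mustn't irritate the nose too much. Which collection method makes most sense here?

Nasosorption with synthetic absorptive matrix strips is the best fit. It is quick, well tolerated on repetition and avoids the dilution of lavage, which matters most for IL-5. Ready-made devices may exceed £8, so get a quote. Strips cut from a sheet of medium such as Leukosorb should be within budget, provided your approval covers them.

Place a strip against the inferior turbinate, press the nostril gently for 60 seconds, then put it in a preweighed tube on ice. Reweigh to estimate the fluid collected, allowing for the dry strip. Elute in 300 µL of PBS with 1% BSA and 0.05% Tween 20, spin through a filter insert at about 16,000 g for 20 minutes, cold if possible, and aliquot at −80°C. Use the same side or both sides consistently.

Pilot on a few symptomatic volunteers to check recovery and whether the eluate covers all three assays, since automated tryptase and ECP methods can need considerable volume. Polyurethane sponges are a cheap alternative if you need more fluid, though slightly more irritating. I'd keep lavage only for cell counts or direct comparison with your old data.

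Your real constraint is the nurse, as 300 collections won't fit into one morning. Book six to eight participants per session, and freeze the strips for later elution so nobody has to run the centrifuge.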